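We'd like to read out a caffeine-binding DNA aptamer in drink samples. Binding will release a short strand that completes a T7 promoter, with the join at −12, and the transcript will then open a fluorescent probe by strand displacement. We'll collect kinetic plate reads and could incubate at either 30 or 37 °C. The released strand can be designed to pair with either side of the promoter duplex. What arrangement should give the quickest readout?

Your curve is the sum of several events: the strand is released, it completes a nicked promoter, RNA accumulates, and the probe opens. Slow transcription delays the signal even if the aptamer responds promptly.

The two arrangements differ at that step. At 30 °C, a non-template nick at −12 gives less RNA than a template nick, and the resulting displacement takes about twice as long. Picking whichever is easier to attach to the aptamer could therefore cost you much of your speed. Weaker polymerase binding is one possible reason, and fewer completed promoters is another, but neither is established.

Make the released strand the upstream part of the template strand, and keep the non-template strand in one piece. Check both arrangements with your transcript and a single enzyme batch, alongside intact-promoter and activator-free wells. Compare onset and half-time, because a late reading may show equal plateaus.

The ranking and ratio can't be assumed at 37 °C, so repeat the comparison if you want that temperature. Start with the template nick at 30 °C.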